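Blocking a viral polymerase is meant to tell you whether a cell's response requires genome replication. With herpes simplex, drugs and gene deletion both stop host transfer RNA from rising. But both also slash viral RNA, which is possibly why they agree: a nonreplicating mutant that transcribes abundantly still triggers the rise.

Another drug would have taught you little. Progress takes a test with different weaknesses.

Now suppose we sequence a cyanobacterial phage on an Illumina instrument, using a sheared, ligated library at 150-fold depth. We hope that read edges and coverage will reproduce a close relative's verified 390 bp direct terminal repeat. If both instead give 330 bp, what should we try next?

You may want to sequence again. But notice that both estimates descend from one preparation, and repeating a procedure repeats its biases. Our peak and step are the drug and the deletion. If the library underrepresents a tip, both retreat inward, and we announce a short repeat that doesn't exist.

On Ion Torrent, a sharp, reproducible peak can fall about 75 bases short, with the other end correct. Nobody knows why, and on Illumina I can only suspect it. Our phage might really differ.

So call 330 a likely minimum, with approximate ends, and go to the virion DNA itself. Prime inside the repeat, 150 to 250 bases from each candidate, and Sanger-sequence outward, well beyond it. You should see the signal halve at an untemplated A. Take the base before that, at both ends, and recalculate the length.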